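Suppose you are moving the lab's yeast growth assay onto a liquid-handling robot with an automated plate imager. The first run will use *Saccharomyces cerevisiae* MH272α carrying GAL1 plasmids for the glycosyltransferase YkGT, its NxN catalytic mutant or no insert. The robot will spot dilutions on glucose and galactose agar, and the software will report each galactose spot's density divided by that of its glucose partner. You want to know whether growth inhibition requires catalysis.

Turn off the division by glucose density, and analyze each plate separately. In this strain, wild-type YkGT reduces growth even on glucose, where the NxN mutant grows. Galactose stops both. The default ratio would therefore use the informative measurement as a loading correction and make catalysis look irrelevant.

1. Prepare fresh transformants of all three plasmids and keep them in selective glucose medium, so that none is induced before spotting.
2. Adjust every suspension to an A600 of 1.0 and program fivefold serial dilutions. These matched densities establish equal loading, which glucose growth cannot do here.
3. Dispense 4 µL spots on selective glucose and galactose agar. Put all three constructs on every plate so that they share the same conditions.
4. Incubate at 30 °C for three days, or up to five if needed. Export uncorrected spot densities, and disable any rule that rejects a row for weak glucose growth, since it could discard your result.
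5. Inspect the empty vector on both sugars. If it fails, fix the strain or medium, because you need its growth to judge inhibition.
6. Compare wild type and mutant with the vector at matching dilutions. If only wild type is inhibited on glucose, score that plate. If both grow normally there, score galactose. If neither plate separates them, try adjusting expression, lowering it if both are inhibited. For a run that lacks a vector, use whichever plate separates them.
7. Measure both proteins after a brief induction, since a mutant could also grow better by being less abundant.

Never let the report translate equal inhibition on galactose into independence from catalysis. When wild type is inhibited on either sugar and a comparably expressed mutant grows, record that inhibition under that condition depends on catalysis.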